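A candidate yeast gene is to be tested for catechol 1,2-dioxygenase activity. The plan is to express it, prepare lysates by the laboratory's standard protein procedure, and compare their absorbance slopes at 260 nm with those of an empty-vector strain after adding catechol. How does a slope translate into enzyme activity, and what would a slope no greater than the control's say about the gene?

The rate measures only enzyme that is still active when it reaches the cuvette. Its product, muconate, has an absorption coefficient of 16.8 per mM per cm at 260 nm. Assuming that empty-vector lysate represents the background, subtract its slope from the candidate's. Dividing by 16.8 and the path length gives mM per minute, which is micromoles per mL per minute. Correcting for dilution gives:

U/mL = (net absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

Now write this measured activity as A × f, where A is the activity the cells supplied and f is the fraction left by handling. A result near zero implies a small A only if f is reasonably large. The obvious reading of a flat trace silently assumes that it is.

That assumption fails for His-tagged Acdo1p made in its native Blastobotrys raffinosifermentans. With cOmplete EDTA-free cocktail, f can be below 0.1. After freezing in liquid nitrogen it is effectively zero, and after a day as lysate at 4°C it is about 0.5. Related enzymes warrant the same precautions until their tolerance is checked. Background subtraction cannot recover f, and neither can an active control from another species, whose sensitivity may differ.

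The procedure therefore has to keep f high. Lyse fresh cells cold, near pH 7.5, omitting cocktail and EDTA. Immediately measure the unfrozen lysate with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, beside empty-vector and known-active controls. Exclude EDTA, nickel, zinc and polyethylene glycols, since each at 1 mM leaves about a quarter of Acdo1p's activity or less. Then apply the formula.

Only a soluble candidate that stays inactive under these conditions gives good reason to investigate iron loading, tag placement or other substrates. A negative from treated, frozen or stored lysate leaves A undetermined, so repeat it from fresh cells.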